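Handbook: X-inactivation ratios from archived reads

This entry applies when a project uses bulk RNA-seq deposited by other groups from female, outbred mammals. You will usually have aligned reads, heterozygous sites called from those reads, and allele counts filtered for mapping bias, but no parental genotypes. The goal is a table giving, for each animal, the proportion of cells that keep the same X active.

Allele counts come from all the RNA in a tube, and some archived libraries are imbalanced beyond the X, for reasons still unsettled.

1. Process two autosomes of about the X's size exactly as you processed the X, in every sample. X-inactivation cannot explain imbalance there.
2. Reject the sample when either autosome's folded (major-allele) estimate reaches 0.60. Whatever shifted it may also shift the X, however precise, uniform and well filtered the X looks.
3. Enter cell proportions only for the remainder, because keeping the failures exaggerates skew.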